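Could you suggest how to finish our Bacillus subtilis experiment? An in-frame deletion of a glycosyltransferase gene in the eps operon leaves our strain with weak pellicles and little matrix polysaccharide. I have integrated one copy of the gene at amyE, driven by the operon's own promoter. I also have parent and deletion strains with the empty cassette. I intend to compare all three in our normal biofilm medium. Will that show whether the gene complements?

Yes, go ahead. Grow independent cultures, harvest at a matched stage and normalize polysaccharide to biomass. Express rescue as 100 × (C − M)/(W − M), using the complemented strain, empty-cassette mutant and empty-cassette parent, respectively.

Extra controls become necessary when an inducible multicopy plasmid drives the gene, because surplus enzyme can imitate the deletion. In that case you would look for rescue without inducer and for harm in the induced parent. Your single copy follows the operon's own promoter, so that source of surplus is absent.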